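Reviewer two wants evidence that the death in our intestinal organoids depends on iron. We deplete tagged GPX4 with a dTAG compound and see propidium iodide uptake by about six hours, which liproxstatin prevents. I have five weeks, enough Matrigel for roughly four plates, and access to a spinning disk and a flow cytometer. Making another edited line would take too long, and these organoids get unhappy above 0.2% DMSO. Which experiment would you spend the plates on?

I would spend them on a chelator rescue, imaging propidium iodide uptake on the spinning disk. Pilot deferoxamine (DFO), deferiprone and 2,2′-bipyridyl, then keep the best two, since protection by two unrelated chelators is more convincing. DFO and deferiprone dissolve in water, which spares your DMSO allowance. Bipyridyl enters cells readily, whereas DFO mainly binds extracellular iron and, after rapid GPX4 degradation, can stop death spreading without saving the depleted cells. This varies between systems and may not hold with dTAG in organoids, so check it on plate one. Add an iron-saturated chelator control to show that protection depends on iron binding.

- Use plate one to find doses. Try DFO at 30, 100 and 300 µM, deferiprone at 100 and 300 µM and bipyridyl at 100 µM, with and without dTAG. Pretreat for about four hours (30 to 60 minutes for bipyridyl), and keep the chelators in throughout.
- Use plates two to four for independent repeats from separate passages. Include vehicle, dTAG alone, and dTAG with each chelator, iron-loaded chelator or liproxstatin. Also run the chelators and iron-loaded chelator without dTAG.

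Make iron-loaded DFO by premixing fresh DFO with equimolar ferric chloride, or use one iron per three molecules for deferiprone. It turns reddish orange and should no longer protect. Bipyridyl from a 100 mM DMSO stock adds 0.1%, so match DMSO across wells and keep the total below 0.2%.

Image every 30 to 60 minutes for about 12 hours, aiming for at least 30 organoids per condition across two or three wells. Small domes of 5 to 10 µL in a 96-well imaging plate will stretch the Matrigel. Score time to PI entry in the epithelial wall, excluding the lumen, where shed cells stain anyway, and treat each passage as one replicate. A clear delay counts as evidence, since chelators often protect less completely than liproxstatin. I would skip flow cytometry because dissociation kills fragile cells and distorts the dead fraction.

Reserve a few larger domes for a blot confirming that GPX4 is still degraded with the chelators present, as that is the reviewer's obvious next question.

If only DFO protects weakly in the pilot, go with the other two, since longer pretreatment may not help. If chelation is too toxic, test whether about 100 µM ferric ammonium citrate accelerates death at a submaximal dTAG dose, although that shows sensitization rather than a requirement for iron.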